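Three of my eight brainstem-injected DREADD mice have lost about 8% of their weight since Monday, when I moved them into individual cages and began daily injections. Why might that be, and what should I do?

My best bet is the combined stress of isolation and daily injections, with extra heat loss from having no cage mates. However, if the injections contain CNO and these three express an excitatory DREADD, it could well be a real effect, since many brainstem populations suppress feeding.

Check water and hydration today, then see which treatment the three are getting and weigh their food overnight.

- Stress and cold are likeliest if the three include controls, or you are only giving saline. Provide nesting material, a shelter and some familiar bedding, and handle them by cup or tunnel. Weight should level off within a few days.
- DREADD activation is likeliest if all three are getting agonist and eat least after dosing. They may simply have the best targeting. Recheck your dilution, and lower or space out the doses if the loss is unintended. In some brainstem populations, even 1 mg/kg CNO can cause a torpor-like state in which mice barely eat, so take temperatures before and two hours after their next dose, and titrate down towards 0.03 mg/kg if they cool.
- Trouble reaching water or food is common after a cage move. Test each sipper, especially if the type has changed, and look for skin tenting and scant droppings.
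- Injection injury or a surgical complication is less likely, but hunching, a swollen belly, a bad wound, head tilt, or trouble breathing or swallowing needs the vet today.

I'd pause injections in those three for two or three days, put moist chow and gel on the cage floor, and weigh all eight at the same time daily. Let the animal care staff know now, and check your protocol's weight limit, which is often 15 to 20% but may be lower for rapid loss. If they keep losing despite the support, get them examined without waiting for that limit.

Once they recover, restart with saline alone for a few days, then add the drug. Loss on saline points to handling, while loss only on drug points to the treatment. Record the pause and extra food for your analysis, and give the next cohort a week of single housing followed by several days of saline injections before baseline.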